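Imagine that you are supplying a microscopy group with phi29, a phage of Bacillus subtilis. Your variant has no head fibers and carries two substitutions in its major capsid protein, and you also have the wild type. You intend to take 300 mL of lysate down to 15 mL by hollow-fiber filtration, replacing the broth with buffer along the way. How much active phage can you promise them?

Promise nothing yet. In phage T4, mutants missing both head proteins gp24 and Hoc lose extra infectivity during hollow-fiber concentration and buffer exchange. Whether your phi29 does likewise is an open question, but if so, a wild-type estimate would leave you short.

Process small samples of variant and wild type, keeping untouched and buffer-diluted portions alongside for equally long. Count plaques, multiply each titer by its volume, and divide output by input. If the variant repeatedly recovers well, run the batch and base your promise on that measured fraction.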